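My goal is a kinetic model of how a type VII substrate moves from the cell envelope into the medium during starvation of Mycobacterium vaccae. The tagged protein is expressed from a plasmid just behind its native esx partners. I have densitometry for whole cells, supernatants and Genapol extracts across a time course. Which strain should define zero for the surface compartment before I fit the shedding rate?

The usual first thought is a secretion motif mutant. However, losing the supernatant band does not guarantee losing the detergent band, which may stay at full strength. Using that as zero would shrink your surface pool and distort the fitted rate. Start with a plasmid from which both esx partners have been removed, with the substrate and its expression signals unchanged. Because precedent is sparse, confirm across your time course that this strain contains the protein but yields none to detergent or medium. Only then should its extract set your baseline.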